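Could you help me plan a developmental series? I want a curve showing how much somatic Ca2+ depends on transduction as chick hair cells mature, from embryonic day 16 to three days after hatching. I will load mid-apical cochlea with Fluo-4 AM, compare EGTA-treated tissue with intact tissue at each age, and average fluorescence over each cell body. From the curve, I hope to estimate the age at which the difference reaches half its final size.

Settle the measurement region before fitting the curve. In hatchlings, breaking tip links before loading roughly halves lower-soma fluorescence. The punctate upper soma seems to stay bright, though that rests on example images and single-cell profiles. If its share of the signal changes with age, whole-cell averages could shift your midpoint. Embryos need their own check.

1. Load at room temperature with 10 µM Fluo-4 AM for 15 minutes, then wash for at least 15 minutes. Loading first keeps reduced uptake from masquerading as lower Ca2+.
2. Image in 0.5 mM Ca2+ at non-saturating gain, and use bundle-to-base profiles to confirm that the lower half excludes puncta.
3. Apply 5 mM EGTA in Ca2+-free solution for 5 minutes, restore Ca2+, and reimage the same cells. Run shams at every age.
4. Calculate sham-corrected fractional drops for the upper, lower and whole soma.

Where neither half dims, check loading and transduction before calling the cells immature. Use whole somata if the halves dim equally at all responsive ages. If the lower half dims more, build the entire curve from it.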